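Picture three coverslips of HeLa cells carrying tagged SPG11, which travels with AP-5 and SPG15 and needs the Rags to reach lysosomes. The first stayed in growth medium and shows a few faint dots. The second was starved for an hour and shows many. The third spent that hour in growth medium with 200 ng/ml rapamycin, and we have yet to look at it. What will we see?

Most people reason that rapamycin mimics starvation and predict many dots, but that overlooks where the inhibited kinase sits. Starvation sends mTORC1 into the cytosol. Rapamycin, like Torin1, traps it on lysosomes, where it may shut out other Rag partners, although that explanation is unproven. So expect our third coverslip to have even fewer dots than the first. Stain for mTOR too, and it should be dispersed on the second coverslip and punctate on the third. Whenever you predict Rag-dependent recruitment, ask where your treatment leaves mTORC1.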